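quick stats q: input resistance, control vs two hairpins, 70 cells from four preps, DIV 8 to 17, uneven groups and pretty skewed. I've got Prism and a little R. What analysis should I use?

Use a linear mixed model on log input resistance, which handles the skew, uneven groups and shared preps. In R, with lmerTest and emmeans loaded and control as the first factor level:

`m <- lmer(log(Rin) ~ group + DIV + (1|prep), data=d)`

`emmeans(m, trt.vs.ctrl ~ group, type="response")`

This gives each hairpin's ratio to control with Dunnett-style adjustment.

- Check the residuals, and that groups overlap in DIV and prep.
- Plot against DIV. If these are mouse cerebellar granule cells, they mature until about DIV 14, so younger cells may dilute a knockdown effect even with DIV as a covariate. Add `group:DIV` to check, and report ratios by age if they differ.
- Add `(1|prep:group)` to allow for effects varying between preps.
- If prep variance is estimated as zero, fit prep as a fixed effect.
- In Prism, use repeated-measures ANOVA with Dunnett's test on per-prep mean logs, provided ages are balanced.

Plot every cell, coloured by prep, with prep means overlaid.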